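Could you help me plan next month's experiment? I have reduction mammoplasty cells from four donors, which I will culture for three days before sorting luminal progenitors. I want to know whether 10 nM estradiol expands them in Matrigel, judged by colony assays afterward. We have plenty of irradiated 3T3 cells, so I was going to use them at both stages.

Save the 3T3 cells for the colony assays. In gels, they raise progenitor frequency themselves and can shrink a roughly twofold hormone effect to almost nothing.

1. Assay each donor's input frequency, meaning colonies divided by epithelial cells plated.
2. Seed 50,000 progenitors alone on 50 µL of growth factor-reduced Matrigel per well of a 96-well plate. Keep gel and medium free of phenol red.
3. Grow them for seven days in SF7 with 100 µg/mL bovine pituitary extract.
4. Withdraw the extract and give seven days of ethanol vehicle, 10 nM estradiol, 500 nM fulvestrant, or both compounds.
5. Dissociate the gels and assay every arm identically. Fulvestrant should cancel any estradiol gain.

Give spare established gels 48 hours in 5% charcoal-stripped serum, then 24 hours of estradiol or vehicle, and measure PGR, GREB1, H19 and ESR1. Consider sampling on treatment day seven too. PGR normally responds, but don't discard a donor just because PGR and TFF1 stay flat.

The evidence is thin and labs disagree, so pilot one donor to confirm that vehicle cultures stay near input.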